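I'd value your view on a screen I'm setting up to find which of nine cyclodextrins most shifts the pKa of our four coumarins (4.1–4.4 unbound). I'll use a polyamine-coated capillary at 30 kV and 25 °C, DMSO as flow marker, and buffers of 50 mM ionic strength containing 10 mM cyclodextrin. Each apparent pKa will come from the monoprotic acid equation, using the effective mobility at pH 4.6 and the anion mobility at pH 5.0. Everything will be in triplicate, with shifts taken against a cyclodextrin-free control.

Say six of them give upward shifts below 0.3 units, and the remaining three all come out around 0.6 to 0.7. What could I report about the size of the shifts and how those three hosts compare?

Two mobilities can give us a pKa, provided one belongs to the fully ionised form. At pH 5.0, our free coumarins are only 80–89% ionised, and if a host raises the pKa to 5.2, that falls to 39%. Our reference therefore gets worse as the host gets better.

Let's follow that to the limit. As the true pKa rises, the ratio of mobilities at pH 4.6 and 5.0 approaches 0.40, so the calculated pKa can never exceed about 4.78. Does subtracting the control rescue us? A free pKa of 4.25 reads as 3.96, capping the measurable shift at 0.82. True shifts of 0.9, 1.2 and 2.0 then read as roughly 0.59, 0.69 and 0.80. For a free pKa of 4.4, the cap is just 0.70. Our three hosts are bunched near that ceiling, where small mobility errors can reorder them.

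We can report that these three shift the pKa more than the other six, but not that they are similar or that their shifts are 0.6–0.7. The true values are at least about 0.8 and could be well above one. To size and rank them, we should rerun those hosts and the control up to pH 8 or so, fitting full curves with a separate anion plateau for each.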